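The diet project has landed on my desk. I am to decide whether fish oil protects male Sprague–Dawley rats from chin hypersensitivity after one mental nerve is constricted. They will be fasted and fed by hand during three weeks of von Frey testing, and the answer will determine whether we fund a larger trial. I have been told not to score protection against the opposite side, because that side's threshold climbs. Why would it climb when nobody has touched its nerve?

The cause is unsettled. Food reward may engage pain inhibition that works less well on the injured side, although reward alone leaves shams stable. Alternatively, constriction may dull both sides while hypersensitivity masks this on one.

The pattern itself is clear. In these rats the uninjured threshold roughly doubles while the injured one holds, so a diet that merely prevented the rise would look protective. Baselines also lie near or above 15 g. I will use filaments reaching 40 g and judge each side, within each diet, against its own baseline and shams.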